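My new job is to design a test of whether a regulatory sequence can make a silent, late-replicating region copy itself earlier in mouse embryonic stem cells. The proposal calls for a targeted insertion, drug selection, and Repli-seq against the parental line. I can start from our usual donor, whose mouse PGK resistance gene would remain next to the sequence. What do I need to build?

I would be inserting two things, and comparing with the parent can't tell me which one acted. A short mouse PGK marker can bring replication forward on its own. Extra termination isn't a dependable answer, since readthrough is only one possible explanation.

As nothing is built yet, choosing human PGK costs me almost nothing. Upstream of Ptn, it produces no detectable advance in a short cassette that does advance timing with mouse PGK. I'll use the 2.0-kb hygromycin-TK unit with a polyA signal, accept lower expression, and select at 350 µg/mL hygromycin. I must keep it from driving a long gene, where it can lose its advantage.

That ranking may not carry to my site and construct, so I also need two independent clones with just the marker. I'll compare them with the parent by early/late Repli-seq. If they move beyond replicate variation, I'll try excision and measure again. If they hold still at the resolution I need, I'll judge the regulatory sequence against them.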